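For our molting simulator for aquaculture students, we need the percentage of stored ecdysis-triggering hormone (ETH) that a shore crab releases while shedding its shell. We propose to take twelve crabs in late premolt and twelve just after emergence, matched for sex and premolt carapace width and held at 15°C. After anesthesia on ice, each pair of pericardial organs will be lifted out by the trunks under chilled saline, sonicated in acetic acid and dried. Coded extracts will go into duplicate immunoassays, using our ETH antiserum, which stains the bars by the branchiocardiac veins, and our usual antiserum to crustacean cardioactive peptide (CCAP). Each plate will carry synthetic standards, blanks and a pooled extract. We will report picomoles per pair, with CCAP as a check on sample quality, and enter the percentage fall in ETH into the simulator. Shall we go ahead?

A percentage fall only means release if we recover the same share of the store from both groups. Matching on premolt width avoids confusion from postmolt swelling, and reporting per pair avoids a shifting protein denominator. Coding, duplicates and the pooled extract should handle assay drift. Acid extraction suits small peptides, and new synthesis over so short an interval is probably minor, though our figure will strictly be net depletion.

What troubles us is where the ETH sits. Our antiserum stains the bars by the branchiocardiac veins, yet we plan to lift the organs by their trunks. Those fine bars are anchored near the vein openings and could tear away, leaving much of the hormone in the crab. A constant fractional loss would cancel out, but a newly emerged crab is soft and swollen with water, and its tissues may part quite unlike those of a premolt animal. Leaving more behind after emergence would look like release, while leaving more behind beforehand would hide it. We cannot predict the direction with confidence, and synthetic standards added to a plate cannot reveal either error.

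Would CCAP warn us? Probably not, because it is abundant in the trunks and could read well with the bars missing. It is also released heavily at ecdysis, so a low postmolt value could mean either normal secretion or a poor sample.

We should go ahead only with a revised dissection, cutting out each organ together with its bars and the adjoining vein openings, using the same landmarks at both stages. Before committing the 24 crabs, we will try this on two or three spare animals per stage and immunostain the tissue left around the cut for ETH, widening the margin if stained terminals remain. Once both stages come out cleanly, the measured fall can go into the simulator.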